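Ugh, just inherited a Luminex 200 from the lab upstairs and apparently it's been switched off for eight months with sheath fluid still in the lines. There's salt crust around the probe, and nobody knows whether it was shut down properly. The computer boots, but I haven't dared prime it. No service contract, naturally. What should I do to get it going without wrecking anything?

You were right to hold off priming. Clean the probe and replace the fluids first, so you don't push salt and growth towards the cuvette. There's a good chance it will recover.

With the power off, remove the probe, sonicate its tip in distilled water for a few minutes and gently backflush it with a syringe. Soak stubborn crust in warm water. Wipe the surrounding deposits away, inspect the tubing and syringe for cracks or salt trails, empty the waste, and rinse and refill the sheath container. Replace the sheath filter if you can. Back up the computer, including licence details, and avoid updating it.

Refit the probe, check the fluid and air connections, power up and set the probe height. Listen for the compressor, then run one prime while watching for leaks, smooth syringe travel and flow to waste. Stop if the syringe stalls or grinds. Once liquid moves, run several washes with distilled water, three backflushes and two alcohol flushes with 70% isopropanol to clear bubbles. Wash with water, sanitize with 10 to 20% household bleach, and finish with at least four water washes. Water goes first because alcohol won't dissolve the salt.

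Allow the 30-minute laser warm-up, then calibrate and verify with in-date kits that match your software. If it passes, run some familiar beads and check that they count promptly and land in their regions.

Low or absent counts usually mean a remaining clog, trapped air or the wrong probe height. Low pressure suggests a loose sheath cap or fitting, while high pressure suggests a blockage. Drips beneath the syringe usually call for a new seal, which you can fit yourself. For a stubborn clog, leave water in the sample path overnight and repeat the cleaning.

If calibration still fails with good flow, ask Luminex for a one-off visit, as laser or alignment faults need an engineer. Get that quote before spending much on parts.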